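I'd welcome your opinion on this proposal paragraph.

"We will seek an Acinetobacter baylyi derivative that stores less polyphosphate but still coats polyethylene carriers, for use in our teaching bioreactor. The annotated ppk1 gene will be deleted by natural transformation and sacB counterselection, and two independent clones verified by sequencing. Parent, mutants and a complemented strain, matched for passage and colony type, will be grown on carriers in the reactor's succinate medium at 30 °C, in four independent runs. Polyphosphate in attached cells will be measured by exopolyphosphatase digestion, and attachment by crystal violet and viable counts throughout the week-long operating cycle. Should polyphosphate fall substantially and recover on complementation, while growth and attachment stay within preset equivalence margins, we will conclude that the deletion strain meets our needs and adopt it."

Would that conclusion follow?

What strikes me first is that the claim is a practical one: this strain stores less polyphosphate and still coats these carriers in this reactor. I therefore need to ask whether any step could make either statement appear true when it is false.

Sucrose counterselection can favour cells with an inactivated sacB rather than the intended deletion, and repeated plating can pick up variants with altered capsule or stickiness. Sequencing two independent clones, matching passage and colony type, and complementing the deletion deal reasonably with both. Another enzyme might maintain polyphosphate without Ppk1, but the pool would then fail to fall and the strain would simply not be adopted.

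Crystal violet deserves a closer look, because it is a cationic dye that binds matrix, dead cells and potentially polyphosphate itself, and it can stain weathered plastic. Losing polyphosphate might therefore lower staining slightly without lowering attachment. That would tend to reject a useful strain, however, and viable counts provide a check that does not depend on dye binding. Clumping could distort those counts, but it is unlikely that both methods would err just enough to mimic equivalence throughout a week.

Exopolyphosphatase digestion can miss very short chains, and extracted matrix could inhibit the enzyme. Still, a substantial fall that reverses on complementation, in similarly abundant biofilms, is hard to explain that way. Measuring attached cells also avoids assuming that suspended cells represent the coating. Finally, the mutant might tolerate starvation or other stresses poorly, but it is being tested in the actual medium over the full operating cycle, and the paragraph claims nothing beyond that.

I think the conclusion would follow, and I would go ahead as planned. The remaining risk is mainly that the deletion fails your criteria, which the design would reveal. If it meets them, I am fairly confident that adopting it for this teaching reactor is justified, without needing to establish how polyphosphate relates to attachment more generally.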